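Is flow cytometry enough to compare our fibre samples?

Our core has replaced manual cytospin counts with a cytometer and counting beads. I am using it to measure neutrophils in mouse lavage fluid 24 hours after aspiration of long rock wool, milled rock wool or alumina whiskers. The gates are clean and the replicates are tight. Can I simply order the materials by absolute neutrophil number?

Your cytometer can only count what reaches the tube. Long mineral fibres may leave cells stuck in congested tissue, so the most damaging sample can appear milder than another. Add identically dosed mice and fix their lungs, unwashed, at 24 hours. Have someone grade coded sections of each lobe for infiltrates, early granulomas and thickened interstitium, then rank using grades and counts together. Heavy damage with few neutrophils means a tied or unresolved position. Evidence for this effect is sparse, so let your slides show whether it applies.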